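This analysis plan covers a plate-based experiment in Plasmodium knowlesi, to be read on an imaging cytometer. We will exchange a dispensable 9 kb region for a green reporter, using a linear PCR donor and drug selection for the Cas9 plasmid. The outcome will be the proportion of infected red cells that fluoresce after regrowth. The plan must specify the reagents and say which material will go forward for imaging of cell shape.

We will cut once, centrally, and use 800 bp homology arms, each about 4.5 kb from the break. In P. knowlesi, the edited share of survivors declines only gradually over kilobases, and longer arms win back much of the decline. Our usual 400 bp arms would risk a low, erratic yield. We will budget for roughly half of survivors being edited, although that expectation rests on one guide at one locus. Because recovered wells will be mixed, shape analysis will use only clones confirmed to carry the insert and lack the original region.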